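Dye injected into lower brain regions is supposed to pick out the mouse cortical neurons that project there. I read that small injections skip the oldest group, which then gets wrongly filed with neurons projecting within the forebrain. The blank cells were never shown to belong there.

My other reading concerned a reporter for activated heart fibroblasts. Soon after a heart attack it misses most of them, probably because it trails the protein it reports, although it agrees well later. Each tool has a blind spot that gets mistaken for absence.

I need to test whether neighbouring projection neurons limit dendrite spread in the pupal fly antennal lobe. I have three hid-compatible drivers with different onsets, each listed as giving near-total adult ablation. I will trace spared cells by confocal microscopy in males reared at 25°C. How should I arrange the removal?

Those listings describe a later stage than the one I care about, and cells that are still present can go on doing their job. Adult ablation is my reassuring late reporter reading, and uncleared dendrites would be my overlooked oldest neurons. I could underrate the neighbours. Unlike the tracing problem, mine may need an earlier start more than a wider reach.

In pupal T4 visual neurons, half the membrane signal can remain over 50 hours after a hid driver starts, and drivers that match in adults differ during development. For my cells that is only a suspicion. I'll coexpress membrane GFP and image all three lines at the start, middle and end of dendrite growth, normalising to neuropil stain and stage-matched controls. One should start at least 36 hours beforehand. I'll take whichever leaves least during growth without deforming the lobe.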